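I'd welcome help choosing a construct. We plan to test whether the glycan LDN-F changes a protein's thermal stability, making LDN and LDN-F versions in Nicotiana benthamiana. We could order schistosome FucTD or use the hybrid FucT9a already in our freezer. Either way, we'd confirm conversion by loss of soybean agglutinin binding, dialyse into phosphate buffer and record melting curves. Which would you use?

The choice is tied to your confirmation step, which gives one molecular name to everything that behaves alike in a test. When several forms share a response, the wanted form seems more abundant than it is. Routine immunoassays do this with the blood protein ANGPTL3, lumping apparently inactive single chains together with the active three-chain inhibitor.

For you, the indistinguishable forms are antennae with GalNAc hidden by fucosylation and antennae with GalNAc missing. Either construct could pass your test, and you might attribute a mixture's melting temperature to LDN-F.

Order FucTD. In this host it, like FucTE, places LDN-F on most glycans, with no detectable fucosylated terminal GlcNAc. FucT9a wipes out lectin binding too, but gives plenty of that side product, less LDN-F and some truncated glycans.

This is known for only one carrier, so verify yours before melting it. Blot for LDN-F with your LDN version as the control. Then free the glycans with PNGase A and collect mass spectra before and after β-N-acetylglucosaminidase plus β-N-acetylhexosaminidase treatment. The control's antennae should be removed, while the FucTD sample should retain dominant LDN-F peaks, with little or nothing 203 Da below single-antenna LDN-F.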